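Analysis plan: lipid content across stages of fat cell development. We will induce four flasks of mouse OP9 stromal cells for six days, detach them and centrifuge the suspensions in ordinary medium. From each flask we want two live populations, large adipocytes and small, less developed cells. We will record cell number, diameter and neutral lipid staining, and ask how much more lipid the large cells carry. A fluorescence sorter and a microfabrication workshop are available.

The pellet will be kept. Adipocytes from tissue float, but six-day OP9 cultures pellet at all stages, spanning about 7–40 µm with many cells above 35 µm. We expect no floating layer. Skimming would miss the adipocytes, and calling the pellet progenitors would mislabel them.

1. Locate the cells. Other cultures do yield floating adipocytes, and the OP9 pattern rests on qualitative observation, so we will first spin a small sample as usual. We will examine its surface, supernatant and pellet for nucleated, lipid-rich cells.

2. Account for losses. Counts and diameters will be compared with those of a well-mixed, unspun aliquot. Any floating adipocytes will be harvested, washed and kept as well.

3. Calibrate the separation. We will use deterministic lateral displacement, in which micropillars deflect large cells into their own stream. For OP9, a fabricated gap of 42 µm (designed as 36.7 µm) and a one-fifteenth row shift give a 19 µm cutoff. We will confirm the cutoff with our cells.

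4. Sort the resuspended pellet. The input will be filtered and stirred in medium with 16% Optiprep. Viability falls modestly over a three-hour run, much as it does in cells left waiting.

5. Reconcentrate and measure. A gentle spin will reverse the roughly fortyfold dilution. We will compare lipid signal between the two outputs of each flask, judging maturity from diameter and droplet appearance together because many small OP9 cells also stain.

The array requires a custom chip, but by rough estimates it loses under a tenth of large cells. A fluorescence sorter with a 100 µm nozzle at 10 psi loses about half, and some sorters deliver no high-lipid cells above 30 µm. Since those cells are central to our question, we will retain the pellet and separate it on the array.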